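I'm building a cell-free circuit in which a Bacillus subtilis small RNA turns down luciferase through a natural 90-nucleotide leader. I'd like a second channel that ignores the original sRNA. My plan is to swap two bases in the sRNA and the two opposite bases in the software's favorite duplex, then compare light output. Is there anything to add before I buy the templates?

First check whether that sRNA segment fits elsewhere in the leader or opening codons. An overlooked site would retain its old preference, so your new channel could answer to the original sRNA and respond poorly to its intended partner.

Search with 10–15 bases spanning the swap, hiding the favorite duplex and keeping weak or wobble-containing matches. If another turns up, buy templates matched at each position and at both, sparing initiation signals and folding. For each, divide output without sRNA by output with each version. Keep the template whose preference reverses cleanly.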